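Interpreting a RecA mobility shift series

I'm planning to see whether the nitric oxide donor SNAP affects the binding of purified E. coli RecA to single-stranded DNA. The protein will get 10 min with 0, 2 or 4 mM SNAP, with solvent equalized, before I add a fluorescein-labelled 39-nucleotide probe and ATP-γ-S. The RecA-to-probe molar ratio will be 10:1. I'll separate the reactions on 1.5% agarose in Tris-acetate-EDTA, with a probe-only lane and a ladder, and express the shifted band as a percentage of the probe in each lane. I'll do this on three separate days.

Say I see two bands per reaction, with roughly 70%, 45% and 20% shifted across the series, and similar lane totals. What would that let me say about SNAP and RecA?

The two bands would be free probe and probe carrying RecA, with the probe-only lane identifying the free one. ATP-γ-S holds RecA in its high-affinity state, so the filaments should survive electrophoresis well, and the shifted fraction is a reasonable measure of complex formation.

The amounts suit the question. Each RecA monomer covers about three nucleotides, so a 39-mer has room for about 13. At 10:1, the protein is slightly short of what would coat all the probe, and because it binds cooperatively, you would expect some well-coated molecules and some free ones. A 70% shift in the control fits that picture. It also means that there is no large excess of RecA to mask a loss of activity.

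The main thing to consider with a fluorescent probe is whether SNAP could make the shifted band fade by damaging the dye or the DNA. However, dimming both bands equally would leave the percentage unchanged, while selectively losing the shifted signal would lower the lane total substantially. Your totals are similar, so signal is moving from the bound band to the free one. Solvent is equalized, so it cannot account for the trend either.

The changes are large and ordered by dose. Relative to the control, the bound fraction falls by about 35% at 2 mM and about 70% at 4 mM. Interpolating puts half-inhibition at roughly 3 mM, although that is a coarse estimate specific to this protein concentration and incubation time. Identifying the reactive species or a modified residue would be a separate experiment.

Provided the pattern holds across your three days, you could say that SNAP inhibits the formation of stable complexes between purified RecA and single-stranded DNA in a concentration-dependent manner, and that it does so in vitro without needing any other cellular protein.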